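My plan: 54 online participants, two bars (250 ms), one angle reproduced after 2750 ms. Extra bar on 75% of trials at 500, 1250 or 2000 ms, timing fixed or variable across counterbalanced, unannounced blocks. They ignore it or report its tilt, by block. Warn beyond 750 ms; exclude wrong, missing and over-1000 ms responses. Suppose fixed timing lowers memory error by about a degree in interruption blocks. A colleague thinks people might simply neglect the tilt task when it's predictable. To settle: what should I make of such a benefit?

Let's start with what neglect would have to do. Suppose, as a rough figure, that dealing with the tilt task adds 3 to 5 degrees of memory error. To recover one degree by skipping it, people would have to skip an extra fifth to a third of the interruptions under fixed timing. If they guessed between two tilts on those trials, accuracy would fall by roughly 10 to 17 percentage points. If they withheld responses, we would see a surge of misses. Either would be conspicuous.

We also remove wrong, missing and very late responses, so only lucky guesses would carry outright neglect into the memory analysis. Subtler postponement of the task should lengthen response times, and the 750 ms warning discourages it. Nor is there much incentive to neglect it selectively, since blocks are unannounced and knowing when a bar will arrive normally makes responding easier.

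Could the exclusions themselves create the benefit? They would need to remove noticeably different shares of poor-memory trials in the two conditions. With an easy tilt judgement, a difference of a few percent is unlikely to produce a whole degree. We can see this from accuracy, misses and response times before exclusion, comparing fixed and variable timing at matched onsets.

So we should read the benefit as a modest, real reduction in interference when the interruption is predictable. We expect tilt responses to be just as accurate and probably faster under fixed timing, and reporting that alongside memory error would answer your colleague. Only clearly slower or less accurate tilt responses would support a trade-off.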